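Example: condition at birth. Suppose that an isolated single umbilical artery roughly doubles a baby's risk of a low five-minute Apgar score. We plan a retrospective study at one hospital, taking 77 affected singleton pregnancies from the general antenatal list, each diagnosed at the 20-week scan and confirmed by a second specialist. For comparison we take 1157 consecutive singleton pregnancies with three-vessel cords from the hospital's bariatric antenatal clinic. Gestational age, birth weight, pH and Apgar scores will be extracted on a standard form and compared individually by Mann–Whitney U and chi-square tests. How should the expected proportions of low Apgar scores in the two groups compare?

With otherwise similar mothers, the affected group should have about twice the proportion of low scores. Here, however, the comparison mothers come from a bariatric clinic, so could their weight obscure the difference? Maternal obesity brings more diabetes, pre-eclampsia and difficult deliveries, and severe obesity raises the risk of a low Apgar score by roughly one and a half to two times. That is close to the effect being sought, and it falls mainly on the comparison group.

For illustration, a background risk of 1.5% would become 3% with a single artery, against roughly 2–3% in the clinic. Unadjusted tests cannot separate these causes, and adjustment would be unreliable if body mass index barely overlaps. Comparison pregnancies should come from the same general antenatal list. More affected pregnancies are also needed, since 77 would yield only two or three low scores.

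As designed, the expected proportions will be much closer than two to one, and possibly about equal, even though the single artery really does double the risk.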